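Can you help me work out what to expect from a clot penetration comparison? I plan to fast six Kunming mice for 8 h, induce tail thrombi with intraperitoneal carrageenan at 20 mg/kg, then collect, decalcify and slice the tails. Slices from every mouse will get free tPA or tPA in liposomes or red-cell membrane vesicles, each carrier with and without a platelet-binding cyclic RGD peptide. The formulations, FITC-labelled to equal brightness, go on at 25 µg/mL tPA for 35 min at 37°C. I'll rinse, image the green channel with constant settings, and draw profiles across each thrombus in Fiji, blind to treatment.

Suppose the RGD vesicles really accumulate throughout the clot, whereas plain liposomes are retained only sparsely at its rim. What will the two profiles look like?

Tail sections have their own green fluorescence, particularly from collagen, bone matrix, skin and the elastic layers of vessel walls, and it falls in the FITC channel. To mislead you here, it would have to swamp the label inside the clot or differ systematically between treatments. Neither is likely. The brightest structures lie outside the thrombus, and every mouse supplies slices for every formulation, imaged at the same settings. Autofluorescence therefore adds roughly the same baseline to both profiles, and it cannot fill in the centre of only one. With the formulations matched for brightness, the difference between the traces will reflect how much material is retained.

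The RGD vesicles should give a broad, raised plateau. Intensity will climb as the line enters the thrombus, stay high through the centre and fall at the far edge. Expect some bumps, because platelet-rich patches will bind more vesicles than regions dominated by red cells or fibrin.

The plain liposomes should give a low, shallow U shape, with a small peak at each edge and an interior that settles to tissue background, somewhat above zero. Since retention is sparse, those peaks may be uneven or barely distinguishable from the vessel wall on some lines.

When you overlay the traces, the RGD vesicles will have a much larger area under the curve, with the clearest separation at the centre of the clot.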